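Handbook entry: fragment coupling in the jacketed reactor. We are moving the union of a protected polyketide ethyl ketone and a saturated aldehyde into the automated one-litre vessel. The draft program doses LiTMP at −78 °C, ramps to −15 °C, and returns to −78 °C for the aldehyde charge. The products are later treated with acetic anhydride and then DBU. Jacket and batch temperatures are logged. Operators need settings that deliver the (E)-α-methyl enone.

The final isomer ratio arises partly in the first vessel, before any alkene exists. Enolizing such ketones above −30 °C can leave about a quarter of the enone as Z, so the draft ramp must change.

1. Dose LiTMP (2 equivalents) into the ketone in THF (0.05 M) at −78 °C and hold for 30 minutes. Slow dosing limits the exotherm.
2. Ramp only to −50 °C and hold for 20 minutes. Control from the batch probe, because the jacket reading can hide an overshoot.
3. Return to −78 °C, charge the aldehyde (1.5 equivalents), and quench with bicarbonate after 2 hours. Flag any earlier excursion above −30 °C, since recooling cannot be trusted to undo it.
4. Purify and pool the adducts, acetylate, and eliminate with DBU. Pooling is acceptable once their formation is controlled, but DBU will not necessarily bring them all to E.
5. Integrate the crude β-vinyl NMR signals, with E normally downfield, so that purification cannot distort the ratio.

The temperature limits rest on few substrates, so take a small batch through elimination before filling the reactor.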